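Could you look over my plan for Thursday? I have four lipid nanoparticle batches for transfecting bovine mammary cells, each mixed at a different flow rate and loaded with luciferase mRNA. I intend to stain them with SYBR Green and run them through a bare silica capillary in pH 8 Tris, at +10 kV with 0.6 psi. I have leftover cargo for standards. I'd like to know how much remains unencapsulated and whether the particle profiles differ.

Your settings suit these samples. The thing I check first is the cargo, because free plasmid DNA overlaps stained DNA-loaded particles under those conditions and calls for a coated capillary with reversed polarity. You are packaging mRNA, whose free form resolves from the particles, so go ahead as planned.

1. Condition the bare silica as you normally do, and keep +10 kV with 0.6 psi forward pressure.
2. Run the leftover mRNA alone to locate its peak, then prepare a dilution series in matching sample buffer.
3. Stain and inject all four intact batches identically. Spike one aliquot with mRNA to confirm the assignment.
4. Convert the free peak to concentration using your standards. For a percentage, measure total mRNA in a fully disrupted aliquot with its own matched standards, correct both for dilution, and take 100 × free / total.
5. Overlay the particle regions to compare mixing rates.

Normal polarity is also the better choice for that last step, since reversing it would blur the particle subpopulations you want to compare.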